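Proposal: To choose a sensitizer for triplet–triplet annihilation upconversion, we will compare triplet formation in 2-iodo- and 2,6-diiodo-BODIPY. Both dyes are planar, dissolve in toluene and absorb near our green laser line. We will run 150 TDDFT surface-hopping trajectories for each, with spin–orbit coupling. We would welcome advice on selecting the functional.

Review: You are predicting transfer between states that hardly interact directly. Such transfer can draw on distant, strongly coupled states, whose admixture goes roughly as (coupling/gap)², so errors far up the spectrum matter.

With iodine on the core, your low ππ* states couple by only a few cm⁻¹, whereas iodine lone-pair (nπ*) states about 2 eV higher couple to them by hundreds or more. These have charge-transfer character, and B3LYP sets them over 1 eV too low despite fitting absorption best. The exaggerated mixing could flatter either sensitizer, although the effect on crossing times is unmeasured.

Please select the functional on its placement of these partners. Compute about ten singlets and ten triplets with ADC(2), adding roots until every iodine's nπ* states and the lowest C–I σ* states appear. Match candidates by orbital character, including M06-2X and Tamm–Dancoff BHLYP, and reject any that badly underestimate either group. Then carry the strongly coupled high states into the trajectories.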